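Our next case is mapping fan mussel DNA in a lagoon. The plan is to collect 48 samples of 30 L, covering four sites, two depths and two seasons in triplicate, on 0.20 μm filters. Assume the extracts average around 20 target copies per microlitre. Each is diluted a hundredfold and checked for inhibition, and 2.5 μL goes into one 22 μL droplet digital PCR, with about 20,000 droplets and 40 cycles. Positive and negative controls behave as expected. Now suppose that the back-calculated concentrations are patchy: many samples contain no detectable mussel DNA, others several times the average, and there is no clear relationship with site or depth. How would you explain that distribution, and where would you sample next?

The first quantity to establish is how many target molecules reach each reaction. An extract containing 20 copies per microlitre falls to 0.2 after hundredfold dilution, so 2.5 μL delivers an average of only 0.5 copies. Neither 20,000 droplets nor 40 cycles can recover a molecule that never entered the well.

Even if every extract were identical, Poisson sampling would leave about 61% of reactions empty, 30% with one copy and 9% with two or more. Among 48 samples, that means roughly 29 negatives, 15 single copies and four higher counts. Each copy back-calculates to about 40 copies per microlitre of extract, so the results would fall near 0, 40, 80 and occasionally 120. This is already the described pattern of many absences and some values several times the mean. Incomplete conversion of the reaction into readable droplets would add further zeros.

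Inhibition could also produce negatives, but it is unlikely to matter after this dilution and a satisfactory inhibition check. Real patchiness from currents or shed tissue is plausible, but it would have to produce variation clearly beyond the Poisson expectation to be recognised. With only about 24 molecules counted across the whole survey, moderate site or depth differences would be hidden. Well-behaved controls do not remove this limit.

The distribution is therefore best explained by molecular sampling noise, and it gives no basis for choosing new locations or declaring mussels absent. The next step is to rerun the existing extracts at the lowest dilution that passes an inhibition test, cleaning them up if necessary. The same volume would supply about 50 copies undiluted, giving roughly 14% counting error, or five copies at tenfold dilution, where several wells should be pooled. Further field sampling should follow any spatial differences that persist in those measurements.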